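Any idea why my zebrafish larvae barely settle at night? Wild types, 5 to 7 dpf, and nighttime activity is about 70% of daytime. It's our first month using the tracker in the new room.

My first suspect in a new room is light reaching them at night. Sit there for ten minutes after lights-off with the rig running and look for indicator LEDs, monitors and door gaps. Check that the tracker's white light goes fully off and that its clock matches the rearing incubator. Larvae should be raised on the same 14:10 cycle from the first day.

Next is tracking noise, which inflates the night readings. Record a plate containing only medium overnight. It should score essentially zero; if not, fix reflections or condensation and raise the detection threshold just above the noise.

Then consider vibration and temperature. Simultaneous bursts across wells point to a compressor, pump or ventilation, so move the rig or put it on a heavy slab with rubber feet. Log water temperature too, aiming for a steady 28°C, as buildings often change settings overnight.

For the quickest test, run one night with the rig under blackout cloth, vents clear, and a few wells without fish. If the larvae settle, it was light. Also check absolute activity against earlier or published runs, since sluggish days from dim lighting or uninflated swim bladders give the same ratio. If daytime activity fades over the run in open wells, salt swings from evaporation and refilling may contribute, so compare siblings in a plate sealed with optical qPCR film, excluding wells with bubbles. If nothing turns up, try another clutch and split it with a rig known to work.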